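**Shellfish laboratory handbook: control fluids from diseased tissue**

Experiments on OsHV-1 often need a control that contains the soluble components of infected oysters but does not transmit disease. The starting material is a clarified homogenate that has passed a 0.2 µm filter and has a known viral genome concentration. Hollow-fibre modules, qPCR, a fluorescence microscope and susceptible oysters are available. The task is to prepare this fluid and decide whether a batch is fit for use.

Most people compare virion diameter with pore size, select 750 kDa and dismiss any permeate signal as free DNA. However, such membranes can pass around 5% of the virus, possibly because their pores vary. With heavily infected tissue, a twentieth of the dose can kill about as effectively as all of it. Select the membrane by whether its permeate infects.

1. **Begin at 500 kDa.** This is the largest cutoff with evidence of a nonlethal permeate. Tighter membranes probably remove more of the host protein that the control should contain.
2. **Calibrate unfamiliar equipment.** Send about 10 ml through 750, 500 and 300 kDa, concentrating tenfold at each stage and passing the permeate onward. This shows where the virus stops.
3. **Return each fraction to the starting volume.** Use virus-free seawater. Otherwise, volume changes distort the comparisons.
4. **Measure genomes by qPCR.** Log reduction is log10(feed concentration/permeate concentration), and dose is concentration multiplied by injection volume. Judge by dose, because 95% removal is only 1.3 logs and can leave hundreds of thousands of genomes per animal.
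5. **Look for particles.** Stain with SYBR Gold on 0.02 µm filters and count by epifluorescence. Counts of the same order as genome copies argue against free DNA, although phages stain too.
6. **Compare survival before releasing the batch.** Give susceptible oysters each fraction, the feed or seawater. This is the deciding step, since neither DNA nor particle counts establish infectivity. Handle qPCR-positive permeate as infectious meanwhile, and refilter or lower the cutoff if it causes disease.

The evidence for these cutoffs is narrow and may not transfer between manufacturers or operating pressures. Downstream modules also receive depleted feed, so validate directly filtered homogenate separately. Survival does not prove that virus is absent. Dose differences may matter more with weak feeds, resistant stock or bath exposure, and other viruses require separate calibration.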